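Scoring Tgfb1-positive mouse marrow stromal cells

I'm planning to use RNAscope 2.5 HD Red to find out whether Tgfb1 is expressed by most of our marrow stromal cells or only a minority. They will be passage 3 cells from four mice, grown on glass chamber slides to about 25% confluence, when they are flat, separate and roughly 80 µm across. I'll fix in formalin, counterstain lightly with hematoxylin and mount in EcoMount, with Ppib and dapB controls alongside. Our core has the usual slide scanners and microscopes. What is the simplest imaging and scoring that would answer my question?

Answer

Since you only need to distinguish most cells from a minority, what matters is whether each cell can be fairly called positive or negative. Exact transcript counts are unnecessary, so merged dots in strong expressers cost you nothing.

Assigning dots to cells could be awkward, because light hematoxylin barely shows the edges of thin cytoplasm. At 25% confluence, though, your cells are separate, and nearly every dot will have an obvious owner. Their flatness also means that a touch of fine focus covers the whole depth, and you lose no transcripts to sectioning. Fast Red is easily seen in brightfield and is preserved in EcoMount, so fluorescence and z-stacks would add little.

Size deserves a thought, since an 80 µm cell has more room for stray dots than a typical cell in a tissue section. Your dapB wells contain equally large cells on the same glass, however, so they already measure background over the right area. Likewise, Ppib will show whether probe access and RNA preservation are good enough for an empty cell to mean something.

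Mouse marrow cultures can also retain macrophages at passage 3, and those express Tgfb1. They are generally much smaller than the broad, flat cells you describe, so an occasional misidentified one is unlikely to turn a minority into a majority.

I would use an ordinary brightfield microscope with a 40x objective and tally by eye. Move through each well along a fixed pattern of fields and score about 200 stromal cells per mouse. Call a cell positive when its dot count exceeds what you see in roughly 95% of dapB cells, and report the percentage for each of the four mice. That gives a sampling margin of about seven percentage points per animal, so a result near 50% should simply be described as about half. I'm confident this will answer your question for these cultures, with no need for scanning or analysis software.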